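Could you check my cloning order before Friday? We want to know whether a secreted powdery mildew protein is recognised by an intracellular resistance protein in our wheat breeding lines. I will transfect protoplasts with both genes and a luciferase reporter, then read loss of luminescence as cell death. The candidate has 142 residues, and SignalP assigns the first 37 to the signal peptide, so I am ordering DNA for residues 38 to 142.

Order the entire spliced coding sequence instead. A 37-residue signal peptide is unusually long, and cutting there could remove residues needed for stability or recognition. Just a few can separate a strong response from none. Full length alone is also risky, because some effectors work only after trimming.

Use PCR to make versions beginning at residues 1, 21, 27, 33 and 38, giving each truncation a start codon. Add any site a second predictor suggests. Test all in one vector, with and without the resistance gene. Reproducible, resistance-dependent loss of luminescence with any version supports recognition.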